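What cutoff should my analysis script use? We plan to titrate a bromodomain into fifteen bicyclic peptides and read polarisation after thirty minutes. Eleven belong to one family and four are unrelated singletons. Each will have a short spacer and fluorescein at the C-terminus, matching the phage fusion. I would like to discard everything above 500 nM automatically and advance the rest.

Best answer: Your script would turn a measurement of one tagged form into a verdict on the underlying molecule. On a small carrier, a tag is never far from a working surface and may get in its way. Plant cell biologists can miss a whole compartment when locating a tiny protein with just one tag arrangement, possibly because its targeting signal is hidden.

For you, the vulnerable surface is the one touching the bromodomain. Interference would inflate Kd while leaving an excellent fit, and losing a singleton would eliminate its entire family.

Matching the phage fusion does not protect you. A peptide with nanomolar affinity unlabelled or N-labelled can read micromolar with C-terminal fluorescein, though nobody knows how commonly.

Have the script mark results above 500 nM as "unresolved". Make those hits without dye, singletons first, and measure them by surface plasmon resonance. Failure to displace the big family's tracer would be inconclusive, as they may bind elsewhere. Apply your discard rule only to unlabelled affinities.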